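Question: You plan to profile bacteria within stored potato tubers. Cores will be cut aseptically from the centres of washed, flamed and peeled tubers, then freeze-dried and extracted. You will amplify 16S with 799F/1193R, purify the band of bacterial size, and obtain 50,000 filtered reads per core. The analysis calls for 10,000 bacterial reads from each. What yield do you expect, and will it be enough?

Model answer: Soil carried in from the skin is the familiar concern, but aseptic coring of flamed, peeled tubers deals with it. What remains is that the method must pick out a few molecules from a vast number of near relatives. The purity of any such selection depends on the starting ratio as well as on the selectivity, so a method that rejects most of the background can still deliver mainly background.

A tuber core is almost entirely potato. Although it is not green, it has plastids and mitochondria, both with bacteria-like rRNA genes. Thus 50,000 is a ceiling, and any host share above 80% would leave the core short. Discarding such cores could selectively remove the least colonized tubers.

The actual yield cannot be deduced. Findings differ from lab to lab, with chloroplast-discriminating V5–V7 primers and size selection giving nearly all bacterial reads in poplar and olive but under a tenth in tomato galls. The reason is untested, and potato might resemble either.

I would sequence several cores as a pilot and classify the reads, because a gel cannot distinguish plastid from bacterial product. If host reads were low, I would continue unchanged. If they were high, I would design oligos complementary to the rRNA genes of the potato organelles detected, with poor matches to bacteria and a 3′ C3 spacer. These blockers would go into the first PCR, initially at a five- to tenfold excess over primer, with size selection retained. I would check enrichment and loss of taxa on three extracts run both ways, with a blank, and then budget 10,000 divided by the lowest bacterial fraction for each core.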